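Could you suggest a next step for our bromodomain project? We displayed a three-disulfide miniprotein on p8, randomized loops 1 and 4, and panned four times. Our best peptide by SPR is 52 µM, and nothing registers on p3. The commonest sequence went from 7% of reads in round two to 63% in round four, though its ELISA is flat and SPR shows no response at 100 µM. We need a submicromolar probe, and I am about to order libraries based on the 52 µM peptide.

Give the commonest sequence a place beside that peptide. Its early rise could reflect binding that avidity sustains but neither assay detects, and it may have more room to improve. The evidence for this is slim, so check it as you go.

Start by titrating its phage to a usable signal and adding your 52 µM peptide. Inhibition points to a shared site, although no inhibition leaves another site open.

Next, make single-position NNK variants at every non-cysteine residue across all loops. Sequence the pool before and after two rounds, with and without bromodomain. Discard the candidate if omitting target changes neither recovery nor preferences. Preferences outside loops 1 and 4 suggest contacts you could develop.

Then hold loops 1 and 4 constant and fully randomize each other loop separately. Do this on p8, since p3 may lose such weak binders.

Transfer about ten improved clones to p3. For those above twice ELISA background, randomize useful secondary loops fully and loops 1 and 4 softly. Reselect, and confirm several folded peptides by SPR.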